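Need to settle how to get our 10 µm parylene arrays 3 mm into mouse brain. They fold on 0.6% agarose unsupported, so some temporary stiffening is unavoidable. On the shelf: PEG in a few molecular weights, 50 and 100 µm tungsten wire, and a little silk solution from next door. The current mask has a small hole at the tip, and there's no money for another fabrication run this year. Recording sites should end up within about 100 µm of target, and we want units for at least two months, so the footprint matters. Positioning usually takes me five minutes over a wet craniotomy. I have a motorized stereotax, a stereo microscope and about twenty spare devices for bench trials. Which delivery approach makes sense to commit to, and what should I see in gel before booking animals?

I'd commit to a removable 50 µm tungsten shuttle, etched to a point and hooked through your tip hole. The hook carries the load, so five wet minutes won't release it, and only parylene stays behind. A PEG coating alone would soften during positioning, while silk adds bulk and takes more development. Keep the 100 µm wire as a fallback, since it displaces four times as much tissue.

Measure the hole first, because it must catch on the taper. Etch the wire in about 1 M NaOH at a few volts until 50 to 100 µm protrudes through it. If the hole is too large, add a tiny cured epoxy shoulder.

Mount the wire in a fine cannula with 4 to 5 mm exposed, and tack the array with PEG of around 8 to 20 kDa, above the part that enters the brain. Open the dura and insert along the wire's axis at about 0.1 mm/s. Dissolve the tack with saline, wait a few minutes, then withdraw at about 20 µm/s initially, leaving the cable slack and the connector supported.

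Use five devices for tuning and ten for a fixed protocol, filmed from the side in 0.6% agarose at 37 °C. Before booking animals, I'd want to see the following:

- Assemblies survive five minutes just above wet gel, including an accidental splash.
- At least nine of ten reach 3 mm without folding or tearing the hole.
- Sites finish within 50 µm of target after withdrawal, leaving margin for stereotaxic error.
- Impedances are essentially unchanged.

If the array rides back up, soak longer or shorten the protruding point. If the hole tears, glue the array along the wire with a thin film of high molecular weight PEG and keep it dry until entry.

Gel has no pia and can't predict unit longevity, so check placement in a fresh cadaver, then pilot two or three mice.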